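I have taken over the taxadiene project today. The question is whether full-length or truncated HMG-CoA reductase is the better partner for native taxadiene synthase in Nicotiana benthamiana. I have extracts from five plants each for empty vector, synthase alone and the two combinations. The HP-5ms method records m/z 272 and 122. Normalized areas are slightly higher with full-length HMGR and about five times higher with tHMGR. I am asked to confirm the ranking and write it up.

I am missing the groups that matter most, which are each reductase without the synthase. HMGR raises a native leaf compound sharing m/z 272, 257, 122 and 107, and tHMGR raises it far more. It elutes only about 0.1 minute before taxadiene, so my ranking could be entirely that compound. More replicates would just reproduce the error. Besides, HMGR feeds the cytosolic pathway, while this synthase works in plastids.

I will repeat the infiltration with both booster-only groups added and scan m/z 30–300. Then I will overlay 218, 203, 175 and 147, the host compound's extra ions, on 272 and 122. I will compare the peak's leading edge with the booster-only spectra and a taxadiene reference.

If both compounds appear, I will adjust the oven program or column until mixed synthase-only and booster-only extracts resolve. Failing that, the effect is undetermined. I cannot just subtract, since the synthase might alter the host compound's level.

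I will claim a gain only for a resolved peak that grows, matches taxadiene's full spectrum and requires the synthase.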